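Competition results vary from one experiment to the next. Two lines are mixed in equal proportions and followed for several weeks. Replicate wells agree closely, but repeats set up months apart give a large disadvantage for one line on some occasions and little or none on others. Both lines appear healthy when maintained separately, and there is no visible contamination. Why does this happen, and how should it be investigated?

The likeliest explanation is a real fitness cost that depends on culture conditions. Replicate wells share blood, medium and inoculum, so their agreement says little about what changes between experiments. A 5% disadvantage per cycle is invisible in routine culture but turns 50:50 into about 33:67 over 14 cycles.

Assuming these are blood-stage parasites, I would consider these causes in order:

- Blood and medium differ. Donor, red cell storage age and serum or AlbuMAX lot can expose or mask a cost. In P. falciparum, switching between human serum and AlbuMAX can even reverse which strain wins, and AlbuMAX can hide most of the cost of losing an invasion ligand. Check which supplement each run used, reserve one lot and use blood of consistent age.
- Culture stress differs. Overgrowth, late feeding or poor gassing may hurt one line more. Dilute on a fixed schedule and keep parasitemia below about 3%.
- The lines have changed. Adaptation, reversion or cross-contamination can shift fitness over months. Start each repeat from verified early stocks, at a matched time after thawing, and test for mycoplasma, which is invisible.
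- The starting mix or readout is biased. Mismatched stages distort DNA ratios, so synchronize both lines, measure day zero and include known mixtures in each assay.

First, replot the existing data as the log ratio of the lines against generations, and compare slopes with your records of reagents and time in culture. An early jump followed by a plateau suggests a setup effect, steady but different slopes suggest conditions or stocks, and a bend at a blood change implicates the blood.

Then compete early and current stocks side by side, each in two donors' blood, with an extra arm at higher density. If the supplement varied or the lines differ in an invasion gene, also compare 10% human serum with 0.5% AlbuMAX II, first adapting each line to each medium for two cycles. Sample twice weekly for three to four weeks and assay the samples together, alongside any saved DNA from discordant runs. Whichever factor changes the slope is your lead.

If none does, run at least four independent competitions and report the mean cost per cycle with its spread, counting each experiment as one replicate. Confirm with a second clone before attributing the cost to a particular mutation.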